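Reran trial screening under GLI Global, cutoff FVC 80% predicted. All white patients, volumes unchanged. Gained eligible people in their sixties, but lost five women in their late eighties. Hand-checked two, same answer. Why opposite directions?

Most likely the old and new prediction curves cross with age, and nothing is wrong with your calculation. Assuming eligibility means at least 80%, GLI Global predicts a smaller FVC than your old reference for the people in their sixties, but a larger one for those five women.

GLI Global was refitted to pooled data, and its predicted FVC declines more slowly in later life, possibly because Europeans, who have larger volumes, dominate its oldest data. It overtakes the GLI-2012 white prediction at about 78 in women and 91 in men, earlier if tall. A reversal is also plausible if you used NHANES III, which stops at 80 and falls steeply in women when extrapolated. GLI also has few data at these ages, so which curve is truer is uncertain.

To confirm, plot both predicted FVCs from age 60 to 90 for a woman of their typical height, then compare old and new predictions for all five. If the curves don't explain it, check that both runs used the same age and height, and that the old software applied no age cap or correction. A hand check using the same inputs would miss an input error.

Apply whichever reference the protocol specifies to everyone, and raise any change with the sponsor before altering eligibility, showing results under both. If you can still amend the criterion, consider a z score cutoff, since 80% predicted excludes many healthy people in their late eighties, though z scores also depend on the age curve.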